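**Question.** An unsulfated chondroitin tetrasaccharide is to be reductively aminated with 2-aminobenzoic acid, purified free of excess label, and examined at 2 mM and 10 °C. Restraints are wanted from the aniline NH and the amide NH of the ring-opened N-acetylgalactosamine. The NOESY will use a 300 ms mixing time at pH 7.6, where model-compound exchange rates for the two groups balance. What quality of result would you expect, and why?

**Model answer.** Overlapping signals from alpha and beta anomers are a common concern with short sugars, but reductive amination removes that anomeric center.

The less secure step is predicting this molecule's behavior from rates established for others. Any predictor absorbs the characteristics of its source examples and projects them onto new cases. Software trained on vessels in eye and chick membrane photographs, for example, can read one thick skin vessel as many fine ones, possibly because its appearance is unfamiliar.

Here the model compounds are the training set and the linker is the new image. A close relative indicates the likely direction of error. In the corresponding hyaluronan derivative, the aniline NH probably keeps exchanging through protonation in mild base, and the amide outlasts generic predictions. I would therefore suspect that pH 7.6 is too low, giving weak aniline NOEs that could be mistaken for long distances.

The hyaluronan compound's reported optimum is pH 9.4, some 1.5 to 2 units above the generic compromise. One compound cannot fix the value for chondroitin, so I would settle it with 1D spectra in 95% H2O/5% D2O at 10 °C, from pH 6 to about 10, narrowing the intervals above 8.5. The NOESY belongs wherever the less intense linker NH is clearest. I would then compare proton and carbon shifts at that pH and pH 6, where negligible differences would support one conformation throughout.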